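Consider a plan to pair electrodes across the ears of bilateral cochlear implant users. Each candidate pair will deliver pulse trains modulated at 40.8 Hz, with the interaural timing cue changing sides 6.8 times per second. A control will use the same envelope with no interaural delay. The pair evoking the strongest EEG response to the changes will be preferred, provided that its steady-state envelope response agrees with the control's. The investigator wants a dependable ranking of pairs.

Pilot 81.6 Hz modulation, with switching still at 6.8 Hz, before making agreement a requirement. In acoustic hearing, interaural phase switching raises the average measured 40.8 Hz envelope response above its diotic counterpart despite equal envelopes, whereas the two are not detectably different at 81.6 Hz. If the rise comes from the switching response's sixth harmonic, the proposed rule could penalize the very pairs that convey timing best.

Electrical stimulation will not necessarily reproduce either acoustic result. It also creates artifacts at the modulation rate, which must be removed before any peak is treated as neural.

Interleave the conditions and establish that the envelope response lies well above noise. Compare amplitudes at 81.6 Hz and at the flanking harmonics, 74.8 and 88.4 Hz. Then compare nearby nonharmonic noise and artifact rejection rates. Where these last two match, unequal envelope responses alone should not disqualify a pair.

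Retain the agreement requirement if the pilot gives clear, matching responses. Otherwise, drop it and begin by ranking all pairs with acceptable noise and rejection rates.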